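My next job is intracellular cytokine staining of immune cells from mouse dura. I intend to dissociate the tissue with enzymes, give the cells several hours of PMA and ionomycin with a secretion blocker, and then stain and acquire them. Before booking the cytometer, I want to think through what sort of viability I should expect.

I should expect substantially lower immune viability than if I stimulated each dura intact and digested it afterwards. The sequence itself is probably responsible, although that isn't settled. What I need, though, is more living cells to analyze, and a percentage can improve just through dead ones being lost. I'll put a few matched duras through each sequence on the same day, with counting beads and unstimulated controls. If the intact tissue delivers a larger absolute live count without any drop in cytokine signal, I'll switch to it.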